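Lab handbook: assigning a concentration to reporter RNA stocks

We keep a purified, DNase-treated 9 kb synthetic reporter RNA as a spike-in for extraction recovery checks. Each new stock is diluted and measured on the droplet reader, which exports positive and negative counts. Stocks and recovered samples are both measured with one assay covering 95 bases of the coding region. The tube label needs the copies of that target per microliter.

A droplet reports only those regions of an RNA that were successfully copied into cDNA. When several regions must appear together to establish integrity, a missed region makes a whole molecule look partial. Both one-step and two-step workflows can do this, and labs' results differ for unknown reasons, so such assays need checking on RNA of known integrity.

Here we count one short amplicon. No result depends on distant regions staying together, so ordinary quantification is appropriate despite the RNA's length.

1. **Thaw the stock on ice and prepare serial dilutions in low-binding tubes.** Concentrated RNA would saturate the droplets, and the calculation needs some negatives.
2. **Set up replicate reactions with the routine one-step kit.** Use the same chemistry for recovered samples, so that the measurements are comparable.
3. **Include no-template and no-reverse-transcriptase controls.** These reveal contamination and leftover template DNA.
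4. **Generate droplets, seal the plate, and run the kit's reverse transcription and cycling program.** The assay's own primers suffice because only a short stretch needs copying.
5. **Read the plate and inspect the clusters.** Repeat wells with few accepted droplets or poor separation, since they give unreliable counts.
6. **Calculate copies per droplet as −ln(1 − p), where p is the positive fraction.** This accounts for droplets that received more than one copy.
7. **Divide by droplet volume in microliters and multiply by every dilution factor.** Include dilution into the reaction, so that the value refers to the stock.
8. **Average the dilutions that agree and label the tube.** Record detectable target copies per microliter and the assay name, because that is the quantity the recovery checks use.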